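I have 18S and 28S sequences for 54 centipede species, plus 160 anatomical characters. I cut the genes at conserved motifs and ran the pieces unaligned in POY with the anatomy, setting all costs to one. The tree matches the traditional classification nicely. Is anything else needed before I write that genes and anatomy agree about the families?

You could be reporting agreement that the analysis manufactured. POY chooses alignment and tree together, so even equal costs let bases slide toward anatomy's preferred groups.

Align against secondary-structure models first. Load the confidently homologous positions as prealigned, with gaps as a fifth state, and leave only ambiguous regions unaligned, each in its own fragment. Never put non-homologous helices in one fragment. Rerun with the anatomy and compare with a genes-only tree. If a strong molecular clade missing from your first result returns, doubt the original agreement.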